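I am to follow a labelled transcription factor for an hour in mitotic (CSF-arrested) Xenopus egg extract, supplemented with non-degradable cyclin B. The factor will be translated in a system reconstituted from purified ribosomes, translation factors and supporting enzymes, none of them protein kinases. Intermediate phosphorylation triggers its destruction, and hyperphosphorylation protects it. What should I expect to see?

The extract drifting out of mitosis would be the obvious fear, but the stable cyclin prevents that.

I also pause over any substrate made in an enzyme mixture, because it may come out already modified. Reticulocyte lysate can phosphorylate its product, so that more reaches the protected form and degradation reads low. But that requires a protein kinase in the translation, and mine has none. The factor will enter the extract unphosphorylated.

I therefore expect a fast band that shifts upwards as the total signal falls. Any surviving top band will be the extract's own work. I'll add 2 µL of translation to 18 µL of extract as usual, sum all forms against time zero, and replicate across extracts.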